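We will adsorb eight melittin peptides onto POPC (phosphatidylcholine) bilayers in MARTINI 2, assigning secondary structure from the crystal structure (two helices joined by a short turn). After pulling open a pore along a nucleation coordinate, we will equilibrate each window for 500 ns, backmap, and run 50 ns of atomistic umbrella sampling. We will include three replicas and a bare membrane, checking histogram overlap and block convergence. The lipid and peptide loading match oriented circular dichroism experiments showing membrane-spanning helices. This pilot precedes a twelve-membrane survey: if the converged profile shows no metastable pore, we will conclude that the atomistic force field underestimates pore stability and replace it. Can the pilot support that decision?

Blaming the atomistic force field requires that the simulations sample the peptide arrangement seen experimentally. Matching lipid and loading makes the comparison relevant, the bare membrane isolates the peptides' effect, and histogram overlap tests coverage of the nucleation coordinate. That coordinate, however, describes a polar defect and does not specify whether peptides span or line it.

Those features will largely be inherited from the coarse-grained stage, because helix insertion, reorientation and assembly can take microseconds, far longer than the 50 ns atomistic windows. The question is thus whether 500 ns in MARTINI 2 can be trusted to deliver spanning helices from an adsorbed start.

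An open pore should help peptides enter, but their conformation is another matter. MARTINI 2 fixes the assigned secondary structure, and a turn receives different bonded terms and more polar backbone beads than a helix. The crystal-derived assignment thus imposes a permanent polar hinge in each peptide. This could favour bent peptides draped over the rim, with no opportunity to form a continuous spanning helix. Findings on such trapping vary between laboratories. Whether that happens here is unmeasured, but backmapping would preserve it. Blocks could then agree because the peptides remain trapped, and all three replicas would share the bias.

A profile without a metastable pore could therefore arise even with an accurate atomistic force field. Moreover, oriented circular dichroism establishes helix orientation, which does not by itself demonstrate a persistently open pore.

As designed, the pilot cannot justify replacement. I recommend adding one matched set of windows prepared with continuous helices already spanning and lining the pore, and comparing peptide orientations and profiles between the two preparations. Disagreement would indicate a sampling problem to resolve before the survey. The force field should come under suspicion only if both converge without a metastable pore and also lose the experimentally observed spanning orientation.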